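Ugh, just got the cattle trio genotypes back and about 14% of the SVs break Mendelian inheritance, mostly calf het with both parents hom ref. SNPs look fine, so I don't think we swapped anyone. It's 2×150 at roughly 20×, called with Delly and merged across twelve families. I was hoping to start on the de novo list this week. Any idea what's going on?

Most likely the parents carry many of these SVs but have been called hom ref. A 14% error rate is unsurprising for lightly filtered short-read calls, and your clean SNPs make a swap very unlikely. You should expect well under one true de novo SV per calf.

I'd check these causes in order:

- The parents may not have been genotyped at the merged sites. Merging discovery VCFs can turn an absent call into 0/0. Run `delly merge`, then `delly call -v sites.bcf` on every animal, combine with `bcftools merge -m id`, and apply `delly filter -f germline`. Keep the unfiltered file for the de novo search.
- The parents may have too little evidence. At 20×, a heterozygote can have just one or two supporting reads and still be called 0/0. Check DV and RV, and treat those genotypes as uncertain.
- The calf calls may be artefacts, particularly in repeats and segmental duplications. Exclude unplaced scaffolds and regions of extreme depth, and start with autosomal deletions, which Delly genotypes best.

To separate these quickly, view thirty offending sites as trios in IGV or Samplot. Clear parental support that is missing from the VCF points to merging or genotyping, a read or two suggests undercalling, and messy alignments in all three suggest an artefact.

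For the de novo list, start with PASS calls having GQ of at least 20 and local depth of at least 10× in all three animals, at least four supporting reads in the calf, and none in either parent. Then remove anything seen in unrelated animals, which is probably your strongest filter. Keep candidates shared only by half sibs, or with trace parental support, on a separate list for possible mosaicism.

If hundreds remain, require agreement from Manta and check depth changes with duphold. Confirm the survivors by breakpoint PCR in the trio. Regenotyping should take only a day or two on a cluster, so starting this week is realistic.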